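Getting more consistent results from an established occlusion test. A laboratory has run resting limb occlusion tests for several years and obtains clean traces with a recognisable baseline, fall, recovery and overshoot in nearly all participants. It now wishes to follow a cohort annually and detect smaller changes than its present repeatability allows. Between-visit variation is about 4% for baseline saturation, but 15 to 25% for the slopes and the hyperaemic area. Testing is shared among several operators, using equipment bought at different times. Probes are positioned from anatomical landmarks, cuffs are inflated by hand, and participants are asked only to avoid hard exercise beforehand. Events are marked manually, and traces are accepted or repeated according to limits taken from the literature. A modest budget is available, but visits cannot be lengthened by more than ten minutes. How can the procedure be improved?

I would spend the money on a rapid cuff inflator and concentrate on reproducing the probe position. Your figures are typical for this test, so expect several modest gains, with hyperaemic area probably remaining the noisiest measure.

Hand inflation blocks veins before arteries, trapping a variable amount of blood. An inflator that fills and empties in under a second largely removes this, and its trigger signal can replace manual event marks. Fix the cuff width, pressure and duration, for example 250 mmHg for five minutes.

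Give each participant the same instrument and probe every year, and ideally the same operator. Models differ in sampled volume and algorithm, and can agree at rest yet give very different slopes. Record the site with measured distances and a photograph, and use a template and an opaque holder for consistent orientation and pressure. Measure overlying fat annually, since a change can mimic a vascular one. Check instruments monthly on a solid phantom and freeze their software settings.

Preparation costs little visit time. Book the same time of day and season, and ask for four hours without food, twelve without caffeine or nicotine, and 24 without alcohol or hard exercise. Record medication, keep the room at 22 to 24 °C, and allow ten minutes of supine rest, overlapping with setup, with the limb supported at heart level.

Analyse everything with one script and fixed windows, such as 30 to 150 seconds of occlusion, the first ten seconds of recovery, and two minutes for the area. Replace the literature limits with technical criteria drawn from your archive, such as baseline stability and signal quality, since slope limits from another instrument may not fit yours and rejecting unusual values can discard real change.

Before starting the cohort, retest about 20 people a week apart, crossing operators and instruments in a subset to locate the remaining variation. Pool instruments only if they agree throughout the fall and recovery. Include the old procedure if you need historical continuity. The smallest detectable individual change is about 2.8 times the within-person standard deviation, so even at 10% variation, small changes will only be convincing at group level.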